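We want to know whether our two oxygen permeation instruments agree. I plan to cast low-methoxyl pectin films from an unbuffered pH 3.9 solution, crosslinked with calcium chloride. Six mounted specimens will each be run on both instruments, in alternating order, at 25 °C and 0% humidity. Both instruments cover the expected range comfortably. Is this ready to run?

Your recipe adds a salt to an unbuffered polymer, and a salt's second ion can influence the conditions under which the first one binds. Here chloride leaves the pH near 3.5, where about half of pectin's carboxyl groups are uncharged. Equimolar calcium propionate or acetate can give a tighter oxygen barrier, probably by allowing more crosslinks. Labs report mixed results, so check that against a chloride control if you ever want the tightest film.

To mislead you today, though, the salt would have to affect one side of your comparison more than the other. Each specimen goes on both instruments, carrying the same permeance with it, whether high or low. Go ahead with calcium chloride as planned, take the ratio of the two readings for each specimen, and see whether those ratios depart consistently from one.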